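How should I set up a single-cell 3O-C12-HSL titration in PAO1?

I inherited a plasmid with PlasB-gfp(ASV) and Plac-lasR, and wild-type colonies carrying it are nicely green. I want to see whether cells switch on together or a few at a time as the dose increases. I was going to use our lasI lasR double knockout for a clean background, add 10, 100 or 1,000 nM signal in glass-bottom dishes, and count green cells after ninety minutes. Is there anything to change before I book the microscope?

Put the reporter in a ΔlasI strain that still has chromosomal lasR. In *P. aeruginosa*, Plac-lasR can fail to deliver any detectable receptor activity, probably through weak expression, and the absence of LacI is no guarantee against this. Your green colonies have their own LasR, so they tell you nothing about the cassette.

Lac promoters do work in some *Pseudomonas* constructs. Reports are mixed, and the evidence on receptor supply and timing is thin, so check your own system as follows.

1. **Test the hosts.** Treat the single and double knockouts, each carrying the reporter, with solvent or 1 µM signal for about six hours. If only the single knockout lights up, regard LasR as coming from the chromosome. Should you need the double knockout, express lasR from a promoter validated in that host and test again.

2. **Time the reporter.** Move induced cells into buffer without nutrients or signal and fit F(t) = A·exp(−kt) + background. The half-life is ln(2)/k, and it can be about six hours despite the tag. With constant production and growth rate µ, the half-time to steady state is ln(2)/(k + µ), so faster growth shortens the wait. Cells may stay green for many hours after washout.

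3. **Choose an endpoint.** Begin with uninduced exponential cells and image low and high doses for at least six hours. Weakly stimulated cells can take a few hours to start appearing, so at ninety minutes you could mistake late responders for nonresponders.

4. **Find the range.** Some setups saturate at tens of nanomolar, while others are still climbing at 1 µM. Run solvent alone and a log series from about 1 nM to at least 10 µM. Once you see a plateau, place closely spaced doses around your midpoint.

5. **Measure more than counts.** Report intensity alongside fraction ON, which tops out earlier. Track growth at every dose, because slower division leaves cells brighter by diluting GFP less.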